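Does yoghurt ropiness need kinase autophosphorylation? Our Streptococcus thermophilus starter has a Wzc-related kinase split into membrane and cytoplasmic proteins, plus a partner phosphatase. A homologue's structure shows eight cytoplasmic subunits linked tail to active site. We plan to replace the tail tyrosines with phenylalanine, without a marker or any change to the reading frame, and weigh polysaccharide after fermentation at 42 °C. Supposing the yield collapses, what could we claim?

**Best answer:** Disrupted expression of downstream genes is the usual objection, but your markerless, in-frame edit makes that unlikely.

I'd ask instead whether the piece being changed is also a structural component. When two functions share a component, one edit can disable both, and the intended target seems more necessary than it is. Deleting a loop from a DNA-copying enzyme, for example, can take with it a hinge residue that touches the DNA. The loop looks essential, yet restoring that single residue restores activity.

Here the intended target is phosphorylation, and the possible extra casualty is the link between subunits. In Wzc-like kinases, an unmodified tyrosine probably holds its neighbour through its hydroxyl, a grip that either phosphate or phenylalanine would release. You might announce that ropiness needs phosphorylation when phosphorylation actually suppresses it. That reversal rests on one organism, so in your starter it is a suspicion.

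You could claim only that the tyrosines matter, because their replacement may imitate the phosphorylated state. To get the direction, keep them and build three strains: a Walker A lysine-to-alanine kinase, a phosphatase deletion, and the double mutant, which should resemble the inactive kinase. Weigh their polymer alongside the parent's, and blot for kinase abundance and phosphotyrosine. More polymer without kinase activity and less without phosphatase indicates inhibition, while the opposite pair indicates stimulation.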